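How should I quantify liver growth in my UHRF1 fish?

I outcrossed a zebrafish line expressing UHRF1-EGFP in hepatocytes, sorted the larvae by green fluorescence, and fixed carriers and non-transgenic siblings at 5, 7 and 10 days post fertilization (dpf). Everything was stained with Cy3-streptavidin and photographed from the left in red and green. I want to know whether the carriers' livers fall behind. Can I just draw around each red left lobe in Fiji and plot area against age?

Best answer: Use green for carriers and red for siblings, once you have checked that the colors give matching areas.

Streptavidin binds endogenous biotin, so its signal depends on the condition of the hepatocytes. UHRF1-overexpressing livers stain at 5 dpf but lose staining by 7 dpf, while siblings keep it. Your red outlines would exaggerate shrinkage or score existing livers as absent. Skipping unstained fish could eliminate your older carriers altogether.

Start with the 5 dpf carriers. Outline each left lobe independently in both channels, leaving out gut and yolk, and calculate d = ln(EGFP area / Cy3 area). The ratio between labels is exp(mean d). Its confidence interval should stay close to one compared with the effect you care about, and d should not drift with liver size.

If so, use that color assignment at all three ages and report it. Otherwise, measure sections or cross an independent liver reporter into both groups.

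Agreement after 5 dpf is an assumption, so check a few older livers anatomically. Record lost staining as its own phenotype.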